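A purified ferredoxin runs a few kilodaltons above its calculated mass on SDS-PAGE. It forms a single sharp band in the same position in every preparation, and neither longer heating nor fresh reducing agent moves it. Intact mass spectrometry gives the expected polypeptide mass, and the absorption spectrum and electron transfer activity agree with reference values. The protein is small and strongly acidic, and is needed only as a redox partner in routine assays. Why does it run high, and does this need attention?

Nothing is wrong, and it needs no attention. Small, strongly acidic proteins such as ferredoxins commonly run high because their negative charge reduces SDS binding, so they migrate more slowly than standards of the same mass. The intact mass confirms the polypeptide, and the spectrum and activity show that it is properly loaded and functional.

Note the apparent mass in your protocol so that the next person expects it, and carry on with your assays.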